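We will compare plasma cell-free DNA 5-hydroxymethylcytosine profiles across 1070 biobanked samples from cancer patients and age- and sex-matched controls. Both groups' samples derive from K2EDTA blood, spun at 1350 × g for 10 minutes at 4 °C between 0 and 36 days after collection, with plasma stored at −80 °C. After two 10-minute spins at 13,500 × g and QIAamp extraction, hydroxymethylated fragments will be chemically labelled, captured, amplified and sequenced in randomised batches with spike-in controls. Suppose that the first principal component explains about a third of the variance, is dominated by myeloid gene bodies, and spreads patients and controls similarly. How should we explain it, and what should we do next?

Let's start with what the capture sees. It pulls down any fragment carrying 5-hydroxymethylcytosine, and that mark is enriched in the bodies of genes active in the cell of origin. A myeloid component therefore tells us that the share of myeloid DNA varies between tubes. It doesn't tell us whether that DNA was released in the person or after the draw.

Now we look at the wait of 0 to 36 days. EDTA doesn't stabilise cells, and leukocytes begin leaking DNA within about a day at room temperature, or a few days if chilled. A millilitre of blood holds roughly 30 to 40 micrograms of leukocyte DNA, much of it from neutrophils, against roughly 5 to 10 nanograms of cell-free DNA per millilitre of plasma. Release from well under one cell in a thousand would rival the native signal, and weeks of waiting should swamp it. The hard spins remove debris but leave dissolved DNA, while spike-ins and randomised batches only address later steps.

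Could this be real myeloid biology, such as inflammation? Blood cells do supply much of normal cell-free DNA, so some variation is expected. But cancer-driven inflammation should shift patients relative to controls. If there were no cancer signal at all, variable delay would still give us just this picture: a large myeloid axis spreading both groups alike.

So we should read the first component as most likely leukocyte DNA released before centrifugation. Next we plot its scores against delay, DNA yield and fragment size, expecting the myeloid end to have longer waits, higher yields and more long fragments or nucleosomal laddering. We then base the main comparison on samples spun within hours, or a day at most, matched for delay. The rest can support a delay-stratified sensitivity analysis, but regressing out the component won't restore tumour signal lost to dilution.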